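Blotting for glutamate chains is meant to measure how strongly the enzyme TTLL11 modifies tubulin. In HEK293T cells, however, it also modifies an unidentified protein running between the two tubulins. Counting that band makes defective mutants look active. Species that migrate alike tend to receive one name.

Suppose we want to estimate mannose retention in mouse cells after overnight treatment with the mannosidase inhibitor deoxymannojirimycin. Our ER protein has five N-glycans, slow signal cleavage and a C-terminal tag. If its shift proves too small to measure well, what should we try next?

A longer gel would still leave mobility as the only evidence, and mobility merges changes of similar size.

| Part | Tubulin blot | Our blot |
|---|---|---|
| Expected species | Modified tubulin | Mannose-rich protein |
| Rival | Middle protein | Possibly uncleaved protein |
| Overestimate | Activity | Mannose retention |

Overexpressed EDEM1 remains shifted after prolonged kifunensine even without its N-glycans. Delayed signal cleavage, which would add a similar few kilodaltons, is a plausible but unproven cause. For our protein and drug, this is only a suspicion.

To check, load the longer gel with denatured control and treated lysates, each with and without PNGase F. Put the digests side by side and confirm complete digestion. If the gap closes, attribute it to N-glycans. If it persists, report that mannose alone cannot explain it.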